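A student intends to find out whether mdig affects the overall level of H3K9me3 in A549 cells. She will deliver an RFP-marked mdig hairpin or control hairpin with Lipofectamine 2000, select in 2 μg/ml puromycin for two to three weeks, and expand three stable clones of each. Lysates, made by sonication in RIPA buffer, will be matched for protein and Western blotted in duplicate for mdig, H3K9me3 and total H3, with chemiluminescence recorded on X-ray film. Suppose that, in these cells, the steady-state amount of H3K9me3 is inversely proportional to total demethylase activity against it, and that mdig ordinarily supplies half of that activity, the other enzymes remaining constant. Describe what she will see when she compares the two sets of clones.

I picture a cell that has taken up the hairpin. Its mdig mRNA falls, and the existing protein decays or is diluted over the next few days. Methyltransferases keep marking its histones while removal slows. After weeks of selection and expansion it has divided many times, so H3K9me3 has long since reached its new level. At harvest, lysis dilutes the enzymes and their cofactors, and sonication releases the chromatin, so I expect the blot to reflect that level.

Could weak silencing be hiding a large effect? The cell keeps half its demethylase activity whatever happens to mdig. If a fraction f of mdig remains, H3K9me3 relative to control is 1/(0.5 + 0.5f). A 50% knockdown gives 1.33-fold, 80% gives 1.67-fold, and 90% gives 1.82-fold. Even complete loss gives only twofold, so there is no large effect to hide, and her mdig blot will reveal any poorly silenced clone.

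My other concern is film, which has a narrow linear range and is easily saturated by abundant histones. A heavy exposure could flatten a difference of this size, although light loading and short exposures should preserve it.

I expect her to see much weaker mdig bands, unchanged total H3, and modestly darker H3K9me3 bands in the knockdown clones. For a typical 70–90% knockdown, the increase should be roughly 1.5- to 1.8-fold, with twofold as the ceiling. It may look unimpressive by eye, so she should quantify H3K9me3 against H3 on unsaturated exposures, using a lysate dilution series to confirm linearity.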